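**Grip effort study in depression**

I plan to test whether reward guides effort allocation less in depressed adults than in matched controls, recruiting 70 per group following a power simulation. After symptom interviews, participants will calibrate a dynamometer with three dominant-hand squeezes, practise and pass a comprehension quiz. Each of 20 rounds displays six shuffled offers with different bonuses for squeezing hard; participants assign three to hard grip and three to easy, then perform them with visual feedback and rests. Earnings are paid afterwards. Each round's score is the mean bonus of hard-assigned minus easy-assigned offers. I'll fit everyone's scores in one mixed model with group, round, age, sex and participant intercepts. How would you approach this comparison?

One natural worry is the calibration. Depressed participants may squeeze less than their true maximum, making their hard target relatively easier, or they may find any given force more unpleasant. In a task where people accept or reject effort, either would be confused with reward sensitivity. Here, everyone performs three hard and three easy squeezes whatever they choose. Total effort is fixed, so the best strategy is to put the largest bonuses on the hard squeezes regardless of strength or dislike of exertion.

Fatigue or a lower chance of reaching the target could also differ between groups. However, a lower success rate reduces the expected value of all the bonuses without changing their ranking, and your score comes from assignments rather than achieved force. Someone might prefer hard squeezes early or late in a round, but shuffling keeps position from being systematically tied to bonus. Rests further limit the problem. The spread of bonuses sets the highest possible score in each round, but this should not favour either group when both receive offers generated in the same way.

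Misunderstanding could pull scores towards zero, although practice and the quiz address that, and visible offers place little demand on memory. Some participants may sort perfectly, which would reduce sensitivity to subtle differences without creating a spurious one. In the model, participant intercepts account for repeated rounds, which suits a comparison of average scores between groups.

I would go ahead as planned, and I am fairly confident that none of these risks warrants a change. A lower score in the depressed group would suggest that reward guides their allocation of a fixed amount of effort less strongly. It would not by itself distinguish weaker valuation from less consistent choosing, or show that they are less willing to exert effort overall.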